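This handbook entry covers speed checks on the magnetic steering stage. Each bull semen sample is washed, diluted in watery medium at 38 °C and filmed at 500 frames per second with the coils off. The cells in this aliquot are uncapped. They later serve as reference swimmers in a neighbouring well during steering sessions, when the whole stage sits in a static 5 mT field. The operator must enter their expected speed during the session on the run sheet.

A sperm's measured speed depends on how its head is held, because the flagellum responds to loads and constraints. When the head sits in a magnetic cap, a static field of 5–10 mT can raise speed about 1.6-fold without changing beat frequency, probably by restraining yaw and altering the waveform. These reference cells are uncapped, so the field has no magnetic coating through which to hold the head. Their coils-off speed is the right prediction.

1. Let the chamber settle at 38 °C and check that the fluid is still. Temperature affects the beat, and flow adds to apparent speed.
2. Record three-second clips in several parts of the chamber. This captures many beats per cell and keeps one unusual region from dominating.
3. Track the motile cells, excluding those that collide or stick to the glass. Such tracks do not represent free swimming.
4. Smooth positions over about 0.1 seconds, then divide the smoothed path length by elapsed time to obtain average path speed, v. Smoothing keeps the head's wobble from being counted as travel.
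5. Measure beat frequency, f, from flagellar curvature and calculate v/f. If a sample is slow, these values show whether it beats less often or advances less with each beat.
6. Enter the mean of v and its spread on the run sheet, with no multiplier. A separate field-on calibration is unnecessary for these cells.
7. Use the same medium and chamber depth during the session, and repeat the check after a long wait. Viscosity and nearby surfaces affect swimming, and motility declines as a sample ages.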